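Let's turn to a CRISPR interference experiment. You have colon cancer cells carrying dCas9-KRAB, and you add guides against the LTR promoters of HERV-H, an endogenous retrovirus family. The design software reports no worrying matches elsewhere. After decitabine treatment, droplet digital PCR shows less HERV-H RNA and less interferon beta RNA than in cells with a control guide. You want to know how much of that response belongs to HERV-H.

You can't tell until you count other families' transcripts. Software predicts where guides bind, but interferon and NF-κB can drive retroviral promoters, so silencing one source of stimulation might silence others. The evidence is thin, which is why you check. Pick roughly five expressed or inducible families, distant ones included. Assay each guide separately, with and without drug, alongside no-reverse-transcriptase controls. Divide reference-normalized counts by the control guide's values. If other families drop, HERV-H cannot take sole credit. If their confidence intervals exclude meaningful drops, claim specificity among those you tested.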